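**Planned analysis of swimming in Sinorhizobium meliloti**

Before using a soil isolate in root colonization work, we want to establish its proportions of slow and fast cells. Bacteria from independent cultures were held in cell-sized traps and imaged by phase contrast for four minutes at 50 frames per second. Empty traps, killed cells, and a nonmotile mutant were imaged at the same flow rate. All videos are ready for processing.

A quick two-Gaussian fit to whole-video scores could exaggerate the slow population. Confined cells can alternate between vigorous motion and long lulls, so able swimmers may be labeled slow, even when replicates agree. Our priority is therefore to distinguish cells that remain slow from those that slow temporarily.

1. We will extract each trap's mean intensity in every frame.
2. We will advance a 5-second window along each trace, calculating M(t) = SD(window)/SD(empty trap).
3. Killed and nonmotile controls will be processed identically. They will not be used to exclude cells, because that could remove around half the low mode.
4. We will pool M with cells weighted equally. Given two modes, we will fit two Gaussians and place the threshold where their weighted densities meet. Otherwise, we will report the continuous distribution.
5. We will inspect individual traces for visits to both levels. If cells never switch, whole-video scores will be adequate.
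6. Each cell will receive a value q, its fraction of subthreshold windows, and a list of slow-spell durations. Provisional, untested cutoffs will define persistently slow (q > 0.9), persistently fast (q < 0.1), and switching cells.
7. We will report these three fractions with the four-minute duration. The headline figure will be persistently slow cells over all cells, with the remainder described as capable of fast swimming. Mean q will separately express time spent slow. We will note how many persistently slow cells are indistinguishable from the mutant.
8. Because the size of the bias is poorly known, we will compare our figure with the whole-video estimate.
9. We will vary windows and cutoffs and truncate the recordings. A fraction that keeps declining with duration will be treated as an upper bound and prompt longer imaging.
10. Uncertainty will come from resampling cultures and cells, as overlapping windows are not independent.

Conclusions will apply to this trap geometry. M is not a calibrated speed, and statements about free swimming will require unconfined tracking.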